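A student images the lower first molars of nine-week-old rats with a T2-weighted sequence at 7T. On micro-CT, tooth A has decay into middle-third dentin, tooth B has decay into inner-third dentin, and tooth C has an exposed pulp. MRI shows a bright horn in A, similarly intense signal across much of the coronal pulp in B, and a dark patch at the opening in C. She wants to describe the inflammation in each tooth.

**Does A's bright horn demonstrate pulpitis?**

No. Sound horns at this age are almost always bright too. Report A as indistinguishable from normal, and use histology to look for early inflammation.

**What should she compare to assess B?**

She should compare the extent of brightness across adjacent slices with age-matched sound molars. Wider spread suggests advancing inflammation, even though peak intensity does not detectably rise.

**Is C recovering?**

Darkening does not show recovery. A focal dark zone at an exposure suggests the most severe inflammation, which she should confirm in matched sections.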